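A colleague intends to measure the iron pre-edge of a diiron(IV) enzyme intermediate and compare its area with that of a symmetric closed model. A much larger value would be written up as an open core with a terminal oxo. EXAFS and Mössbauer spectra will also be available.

The comparison is too narrow, because closed cores can be intense too. In one computed high-spin methane monooxygenase model, an asymmetric closed core with terminal hydroxide has around four times the symmetric area, matching open cores. The gain in this enzyme needs its own calculation. Compute that candidate along with symmetric closed and open ones, using one calibration and allowing at least 10% in area. Choose whichever best reproduces the pre-edge, Fe–Fe distance and Mössbauer spectrum jointly. Do not assign the topology from a large area alone.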